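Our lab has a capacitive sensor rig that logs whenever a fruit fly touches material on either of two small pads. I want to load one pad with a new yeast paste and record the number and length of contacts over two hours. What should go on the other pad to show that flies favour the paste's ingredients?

Most people would reach for water, but flies can touch and linger on plain gel far more than on water, making an unremarkable paste look excellent. Electronic scoring does not remove that bias. Load the second pad with the same volume of additive-free agar, checking that it lasts two hours and registers touches reliably. Then run agar against water in other chambers, since the blank's appeal on your rig is unknown. Judge the paste by its contacts and contact time relative to the agar beside it. Beating water alone is weak evidence.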